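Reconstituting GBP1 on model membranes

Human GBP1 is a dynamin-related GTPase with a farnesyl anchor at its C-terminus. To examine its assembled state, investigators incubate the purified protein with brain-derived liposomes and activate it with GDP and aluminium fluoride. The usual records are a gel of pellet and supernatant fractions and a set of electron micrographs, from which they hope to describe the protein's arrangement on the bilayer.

The choice of lipid largely decides the product, because anionic charge does not guarantee binding. Folch fraction I leaves most vesicles bare while GBP1 forms free discs and stacks, even with 10% extra phosphatidylserine or PI(4,5)P2. For coats, use brain polar lipid extract. Folch with 25% cholesterol also supports binding, for reasons still unproven.

Incubate 10 µM protein with 0.5 mg/ml of 100 nm liposomes in magnesium-containing buffer with 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature.

Since free polymers also sediment, assess binding by FRET between Alexa Fluor 488 near the C-terminus and 0.5% rhodamine-PE in the bilayer. Excite at 495 nm, correct for direct acceptor excitation, and look for an increase in I590/(I590 + I520) on activation.

Dilute tenfold and stain, including a liposome-free reaction. Coats outline vesicles with a roughly 28 nm fringe, whereas discs about 59 nm wide lie between them.

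These lipid preferences are thinly documented and vary between laboratories, so require FRET and imaging to agree for every batch.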